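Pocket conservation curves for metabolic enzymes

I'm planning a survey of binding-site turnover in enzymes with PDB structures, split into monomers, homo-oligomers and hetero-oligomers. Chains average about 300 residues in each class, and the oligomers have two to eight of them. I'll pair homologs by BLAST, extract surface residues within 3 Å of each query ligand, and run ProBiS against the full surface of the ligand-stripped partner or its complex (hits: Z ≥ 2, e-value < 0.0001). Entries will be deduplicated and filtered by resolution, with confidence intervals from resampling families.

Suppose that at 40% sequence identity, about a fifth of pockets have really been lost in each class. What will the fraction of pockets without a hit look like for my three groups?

I start by splitting the no-hit fraction into pockets that are really gone and surviving pockets that the search misses, less any lost pockets that still match. With a fifth lost, missing 5% of survivors would give 24%, and missing 10% would give 28%. What matters for the comparison is whether that miss rate differs by class.

My first worry is target size, since the oligomers offer two to eight times as many residues as the monomers. Could a real pocket get drowned out? ProBiS finds local matches in geometry and chemistry, and its Z-score standardizes the alignment score against a general background, so extra chains don't dilute a good match. Even if I let the e-value scale with the whole target, the penalty is under one order of magnitude. To open a ten-point gap, about one surviving pocket in eight would have to sit that close to the cutoff. At 40% identity, I expect the fold and the residues of a retained enzyme pocket to be well preserved, with most matches passing comfortably. Extra surface could also supply chance hits, but the strict thresholds limit those, and a homo-oligomer mostly repeats the same surface.

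I also wonder about the tight 3 Å shell, which leaves small ligands with few query residues, and about open and closed conformations. Both will cause some misses, but nothing here suggests a large class imbalance. Searching the complex keeps interface pockets intact, provided I use the biological assembly.

So I expect all three groups to come out near a fifth, probably a little above, at roughly 20–30%, with differences of a few points and no strong ordering by chain number. I would run the survey as planned and read the absolute fraction as a modest overestimate of true loss.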